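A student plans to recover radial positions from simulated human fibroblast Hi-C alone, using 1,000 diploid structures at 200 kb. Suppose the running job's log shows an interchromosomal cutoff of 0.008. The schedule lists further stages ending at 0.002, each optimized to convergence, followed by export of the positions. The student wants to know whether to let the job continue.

**1. When does a cutoff of 0.008 cause trouble in such simulations?**

It causes trouble when it is the final cutoff. The model then lacks rare interchromosomal contacts that are collectively needed to recover the reference radial positions.

**2. Does that apply to this job?**

No. Here 0.008 is an intermediate stage. Contacts properly enter from high to low probability, and the rarer ones will be added before any positions are read.

**3. What should the student do?**

The student should leave the job running unchanged and export positions as scheduled.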